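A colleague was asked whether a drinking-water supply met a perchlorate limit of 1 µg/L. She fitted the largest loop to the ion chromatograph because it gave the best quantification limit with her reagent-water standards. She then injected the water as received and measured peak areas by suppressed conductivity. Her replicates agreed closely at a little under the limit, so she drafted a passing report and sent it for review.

The largest loop was chosen using clean standards alone. It also loads the most chloride and sulfate, whose tail distorts perchlorate. Readings near 1 µg/L can fall 30–50% short, more so as volume rises or concentration falls, and replicates cannot reveal this.

Experience differs between laboratories, so she should check by spiking comparable perchlorate-free water at 1 µg/L with that loop. Its response divided by the equal clean standard's gives recovery. If her reading divided by recovery exceeds the limit, she should report a probable exceedance pending matrix-matched confirmation.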